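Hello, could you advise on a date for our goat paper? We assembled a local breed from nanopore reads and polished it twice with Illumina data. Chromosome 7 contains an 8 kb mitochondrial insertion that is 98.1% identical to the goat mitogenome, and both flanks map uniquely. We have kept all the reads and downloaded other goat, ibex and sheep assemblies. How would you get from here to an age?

First test that 98.1%. Polishing can apparently substitute true mitochondrial bases inside a correctly placed insertion, making it look perhaps fivefold younger. Use the flanks to extract the locus from your downloaded assemblies, align each copy to the same doubled mitogenome, and compare identities. If they agree, as most do, go on to date it. If other goats give about 90%, or none carries it, rebuild yours from raw nanopore reads anchored in the flanks and date that sequence. Until something independent supports the interior, leave the age out.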